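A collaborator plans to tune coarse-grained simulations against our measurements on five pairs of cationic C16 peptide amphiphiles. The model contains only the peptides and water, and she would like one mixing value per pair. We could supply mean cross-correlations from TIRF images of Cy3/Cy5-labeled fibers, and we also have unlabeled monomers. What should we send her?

A quick table of correlations could build label bias into her force field. Each value comes from dyed monomers viewed through two optical channels, so it combines mixing, label and measurement effects, and random error. Averaging fibers reduces only the random part.

If mixing alone set the value, trading Cy3 and Cy5 would leave it unchanged. In these fibers, its mean and distribution both change, even at 5 mol% labeling. Any image ranking therefore first needs both assignments, with the difference between them judged against independent repeats.

Her dye-free model calls for dye-free evidence. Segregated monomers should retain roughly their pure behavior, which gives two tests. Measure circular dichroism near 220 nm across compositions at 40 µM total, mixing before assembly. Clear departure from x·S(A) + (1 − x)·S(B), the composition-weighted pure signals, suggests mixing. Then dilute 4 mM equimolar and pure fibers 100-fold into D2O, check that they persist, and follow each monomer's fully deuterated fraction by mass spectrometry. Converging kinetics also suggest mixing.

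Send her that order as a qualitative inference, together with the coarse structures seen in the images.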